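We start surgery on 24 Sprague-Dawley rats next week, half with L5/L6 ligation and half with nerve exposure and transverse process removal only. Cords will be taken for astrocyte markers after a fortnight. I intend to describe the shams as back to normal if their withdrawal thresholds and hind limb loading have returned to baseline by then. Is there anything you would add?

You could end up calling hyperalgesic rats normal, because neither measure captures overreaction to painful forces. Labs differ on this, so check your cohort.

Add naive rats. Preoperatively and at endpoint, apply filaments up to 100 g, scoring 0 to 4 for nothing, contraction, withdrawal, moving away, and licking or biting. Integrate max(mean score − 1.2, 0) from each paw's preoperative threshold, where the score reaches 1.2, to the strongest force. Claim recovery only if the confidence interval for the operated-side change in area, sham minus naive, excludes a meaningful excess.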